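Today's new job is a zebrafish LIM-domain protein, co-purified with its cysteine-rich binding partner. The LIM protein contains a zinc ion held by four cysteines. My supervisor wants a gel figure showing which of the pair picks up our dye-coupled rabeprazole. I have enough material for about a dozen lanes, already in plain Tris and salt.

The dye will hang on by a disulfide, which the partner's thiols could steal before any final quench. I should cap them first with N-ethylmaleimide, since zinc mostly shields its own cysteines from capping without shutting out the probe. I'll give the protein 10 minutes in fresh 20 mM reagent at room temperature, keep it there while labelling with 1 µM probe for just 2.5 minutes, then add non-reducing loading buffer. This is little tested across proteins, so spare lanes will check 0, 1, 10 and 50 mM.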